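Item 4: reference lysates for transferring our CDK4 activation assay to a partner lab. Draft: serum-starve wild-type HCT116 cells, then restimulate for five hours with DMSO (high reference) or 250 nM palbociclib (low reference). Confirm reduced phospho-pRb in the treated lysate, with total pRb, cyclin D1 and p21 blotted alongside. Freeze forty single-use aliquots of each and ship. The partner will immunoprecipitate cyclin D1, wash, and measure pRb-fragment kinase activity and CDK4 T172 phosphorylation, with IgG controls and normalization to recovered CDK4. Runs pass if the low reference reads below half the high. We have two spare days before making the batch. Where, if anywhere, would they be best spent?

During the five hours of restimulation, cyclin D1 assembles with CDK4, and the kinase acquires its activating phosphate at T172. Palbociclib occupies the ATP site and stops pRb phosphorylation, so the proposed blot should look convincing. But the drug does not work by removing the T172 phosphate or destroying the cyclin. That blot reports what CDK4 could do inside a cell while surrounded by inhibitor.

The partner's complex has a different history. It is diluted into lysis buffer, frozen, thawed, held on beads and washed repeatedly before meeting ATP and substrate. Palbociclib binds reversibly and can leave at each liquid step. What remains may be fully competent kinase. Drug binding may even favour phosphorylated cyclin D1–CDK4 complexes with less associated p21, so the supposed low reference could equal or exceed the high one in both readouts. Total p21 and cyclin D1 blots would not settle this, and neither IgG controls nor normalization to recovered CDK4 would correct it. A properly performed assay could then fail every run.

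Freezing and shipping are lesser concerns, since single-use aliquots avoid repeated thaws and both references travel together. The more useful question is what could replace the treated lysate. Starved cells that are never restimulated should carry less activated CDK4, a difference that would survive washing. However, HCT116 cells have mutant KRAS and may not become fully quiescent, and normalization will cancel any decrease that comes merely from recovering fewer complexes. That alternative also needs to be measured before it is trusted.

Spend the two days running the partner's full immunoprecipitation protocol in your lab on small, once-frozen lysates from DMSO, palbociclib and starved-only cells, starting the starvation now. Measure both kinase activity and T172 phosphorylation with the intended normalization. Keep palbociclib only if it unexpectedly reads comfortably below half on both. Otherwise, make the low batch from starved cells if they meet that standard. If neither does, postpone the forty aliquots and develop a low reference that prevents T172 phosphorylation, for example through CDK7 inhibition during restimulation.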